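A gait analyst would naturally assume that one time window serves for measuring how fast similar strides diverge. Yet divergence levels off early for vertical force and late for forward pressure position, so one window misrepresents at least one signal.

Similarly, gentle trimming of RNA sequencing reads suits the assembler Trinity but costs SOAPdenovo-Trans many genes, probably because leftover errors trouble it more. In both fields, identical treatment is unequal treatment, because the things compared have different working ranges.

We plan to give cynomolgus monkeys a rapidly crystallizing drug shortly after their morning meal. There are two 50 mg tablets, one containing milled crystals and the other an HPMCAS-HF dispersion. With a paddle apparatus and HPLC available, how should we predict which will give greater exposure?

The tablets correspond to the signals or assemblers, and the medium's pH to the window or trimming. Standard fed medium, at pH 5.8, suits this polymer. But good release there can hide a sharp drop at 5.0–5.5, within the monkey's reported fed range, so the dispersion would be overrated.

An analyst can choose a favourable setting, whereas here the animal chooses, and the test must cover its range. Run both tablets in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0 for five hours at 75 rpm, loading at least twice crystalline solubility. Inspect the residues microscopically. If only the dispersion falters in the acidic media, and its matrix contains crystals, warn that food may lower and greatly delay its exposure.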